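Retinal flat mounts are meant for counting nerve cells. I read that dissection trims away the sparsely populated rim, so totals come out low and density high, however carefully one counts.

Plating washed roots is meant to rank bacterial colonizers. Rinsing strips off the thick growth of clumping Bacillus strains, which then get underrated. In both methods, preparation throws out a particular part of what was to be measured.

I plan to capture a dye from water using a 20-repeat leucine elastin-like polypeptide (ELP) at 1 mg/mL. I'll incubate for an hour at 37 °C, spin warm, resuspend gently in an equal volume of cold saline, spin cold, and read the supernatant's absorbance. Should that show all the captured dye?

My last spin discards material according to its physical state, and any target sharing that state goes uncounted. The pellet is my retinal rim, and aggregated ELP is my clumping strain. Dye held in it would be missed, so I'd underrate capture.

Short, hydrophobic ELPs can stay aggregated far below their assembly temperature, even when longer ones redissolve, and this one is especially vulnerable above roughly 0.4 mg/mL. Labs report mixed results, so I'll compare a trial pellet and supernatant on a gel. Unlike lost retina, my material may be recoverable. I'll shorten the warm step as far as capture allows, chill the pellet at once, and bath sonicate on ice for 30 minutes before spinning cold.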